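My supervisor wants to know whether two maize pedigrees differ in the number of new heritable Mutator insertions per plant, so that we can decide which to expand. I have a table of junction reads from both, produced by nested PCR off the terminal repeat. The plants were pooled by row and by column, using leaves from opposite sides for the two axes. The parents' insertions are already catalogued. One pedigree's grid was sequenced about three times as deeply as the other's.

Recovery in these libraries varies enormously between junctions but is reproducible for one insertion across pools. My rates therefore have to rest on replication. If I counted only strong sites with both junctions, I would be counting insertions that amplify well, and the shallower grid could lose more of them, creating a false pedigree difference.

First I will put both orientations on one coordinate by shifting reverse-read starts eight bases left, then sum them. One end is enough. I will scale each count by mean pool total over that pool's total and set a low floor from unrelated pools in each grid. Sites above the floor in exactly one row and one column count as germinal, without any demand for twofold agreement. Single-axis sites are probably somatic and stay out. Sites in several rows and columns need genotyping before I assign them.

Then I can remove parental insertions and divide by plant number. Before reporting a difference, I will repeat the comparison at matched depth and test some weak and one-ended calls in progeny.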